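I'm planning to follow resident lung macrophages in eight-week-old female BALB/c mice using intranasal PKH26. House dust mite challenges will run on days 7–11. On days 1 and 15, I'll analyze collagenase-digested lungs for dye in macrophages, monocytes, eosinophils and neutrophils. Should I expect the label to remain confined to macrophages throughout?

Your word "throughout" covers two weeks in which you perturb the system but never sample it. Affected cells can appear and be replaced within such a gap. After an essential gene is deleted in sperm precursors, for example, the deficient cells die, and a late sample mostly shows cells that escaped deletion.

The cells you could miss are dendritic cells, which can pick up PKH26 transiently during the challenges. Engulfment is a possible route, and why the signal disappears is unsettled. Your results will probably look reassuring, but would overstate specificity. Monocytes and granulocytes stay negative even while dendritic cells are labeled.

Add harvests on day 8 and day 11 or 12, each with three or four labeled allergen-exposed mice, matching saline controls and one challenged mouse without dye. Distinguish dendritic cells using CD64 and MerTK, then report their positive counts and fractions. With 75 µl of 13 µM dye, starting labeling can reach roughly 80% in the interstitial as well as the alveolar gate, but it depends on delivery and gating, so measure your own values. If dendritic cells turn positive, exclude them more strictly and recalculate the resident contribution.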